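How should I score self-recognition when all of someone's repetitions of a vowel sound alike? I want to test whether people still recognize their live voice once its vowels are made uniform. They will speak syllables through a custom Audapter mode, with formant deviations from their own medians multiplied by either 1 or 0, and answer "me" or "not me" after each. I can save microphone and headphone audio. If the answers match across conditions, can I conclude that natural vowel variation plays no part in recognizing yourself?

That conclusion needs uniform feedback, which the setting does not guarantee. At gain 0, this mode leaves about half the deviation measured at mid-vowel, presumably because tracking and filtering introduce errors comparable to the small deviations being removed. An occasional speaker gets no reduction. Its accurate average magnification at gain 2.5 offers no reassurance about attenuation.

Before scoring answers, track F1 and F2 offline in both recordings over 40–60% of each vowel. Convert them using c = 1200 × log2(F / median), with the speaker's baseline median for that vowel, and take D = sqrt(c1² + c2²). Calculate R = mean heard D / mean produced D for each person at both gains. Decide beforehand to exclude anyone whose R at gain 0 is 1 or more.

Then compare each person's proportion of "me" answers across conditions. R cannot tell you whether listeners hear what remains, so matching answers would show only that the measured reduction had no detectable effect. Pilot gain 0, and unless the recordings show nearly uniform vowels, frame the study as recognition under partially reduced variation, with R reported.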